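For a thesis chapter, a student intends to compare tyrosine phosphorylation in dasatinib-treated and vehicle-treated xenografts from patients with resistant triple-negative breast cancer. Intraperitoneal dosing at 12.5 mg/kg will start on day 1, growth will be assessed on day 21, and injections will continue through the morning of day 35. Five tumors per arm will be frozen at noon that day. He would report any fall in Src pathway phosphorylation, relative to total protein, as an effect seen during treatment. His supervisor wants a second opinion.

A day 35 harvest would need a different interpretation if dosing stopped on day 21. These models keep their reduced target phosphorylation for one to three weeks after a three-week course, and a low signal then need not mean that the drug is still acting. Here the last injection comes only hours before freezing. These are ordinary on-treatment samples, and his wording suits them.

He can follow the standard workflow. He should label the peptides with isobaric tags, enrich with phosphotyrosine antibodies and then metal affinity, and correct loading from the supernatant channel medians. For each model, he should calculate log2(intensity / mean vehicle intensity) by site and test the arms with Benjamini–Hochberg correction. Kinase enrichment will show whether the decreases fit dasatinib, and the total protein measurements will show whether abundance changes with them. Tumor sizes and hours since injection belong in the sample table.

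The design needs no additional collection time. He should run it as written and report the differences as effects observed during dasatinib treatment.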